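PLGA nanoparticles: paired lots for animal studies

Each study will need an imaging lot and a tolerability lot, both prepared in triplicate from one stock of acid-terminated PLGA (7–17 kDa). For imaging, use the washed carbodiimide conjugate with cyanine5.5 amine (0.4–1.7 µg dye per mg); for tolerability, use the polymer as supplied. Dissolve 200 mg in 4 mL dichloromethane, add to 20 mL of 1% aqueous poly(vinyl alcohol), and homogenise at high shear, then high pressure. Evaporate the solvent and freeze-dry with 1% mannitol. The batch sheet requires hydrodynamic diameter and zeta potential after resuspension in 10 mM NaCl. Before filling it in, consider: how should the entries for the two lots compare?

I start with the polymer's acid ends, which supply the negative charge. Could labelling use up enough to matter? At 7–17 kDa, I have roughly 60–140 nmol of ends per mg, against roughly 0.5–2.5 nmol of dye. That caps a few percent at most. Even counting the dye's positive charge, it would need to concentrate strongly at the surface to shift the potential much.

Next I follow the polymer through coupling and washing, which only the imaging lot undergoes. Some activated ends could become N-acylureas, while washing removes free dye, reagents and perhaps short, acid-rich chains. Dye content could therefore understate the acid lost. However, a clear difference would require losing a substantial fraction of the surface acid, and nothing here suggests such extensive side reaction or fractionation.

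During emulsification, the bound dye stays with the polymer in the dichloromethane. At under 0.2% by mass, it should barely affect droplet size, which depends mainly on polymer concentration, homogenisation and poly(vinyl alcohol). Evaporation leaves both lots coated with that stabiliser, which moves the slipping plane outwards and, in 10 mM NaCl, mutes modest charge differences. Freeze-drying could leave some aggregates, but both lots have the same coating and mannitol.

I therefore expect the entries to match within batch scatter: similar hydrodynamic diameters and similar, mildly negative zeta potentials. I would record each lot's measured values without expecting a meaningful shift from the label.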